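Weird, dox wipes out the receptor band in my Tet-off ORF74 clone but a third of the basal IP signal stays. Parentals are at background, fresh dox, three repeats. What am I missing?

Most likely you still have a little receptor. Tet-off promoters leak, and ORF74 is active enough that an amount below your blot's detection limit can give substantial IP accumulation, particularly if the signal is near saturation without dox.

The quickest test is pharmacological. In dox-treated cells, try the inverse agonist CXCL10 (IP-10) and, separately, the agonist CXCL1 (GRO-alpha), each at about 100 nM. Include parentals and cells without dox as controls, and add CXCL10 before the lithium. If CXCL10 lowers the residual signal and CXCL1 raises it only in the clone, functional ORF74 is still there.

Adding a dox time course separates the three likely causes:

- With promoter leak, the signal reaches a plateau and still responds to the chemokines. Titrate dox from 10 ng/ml to 1 µg/ml to check that you're at full repression. If so, more won't help, and you'll need a tighter clone or a lower-background promoter such as TRE-Tight.
- With incomplete clearance, the signal keeps falling between two, four and seven days of dox. Pretreat for longer before adding label, refresh every 48 hours, and keep dox in the inositol-free labeling medium, where it's easy to forget.
- With a higher baseline in this clone, the signal plateaus but ignores both chemokines. That could be clonal variation or adaptation to chronic signaling. Check a second clone, and normalize to total incorporated label if you're using tritium, since labeling differences can mimic this.

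It's also worth blotting a dilution series of lysate from cells without dox. If the band vanishes at a tenfold dilution, your blank lane only shows about 90% suppression. If the results remain ambiguous, qPCR with a no-RT control will detect residual transcript, and ORF74 siRNA on top of dox will test whether it drives the signal.

For now, report the dox-sensitive signal with parentals alongside, and treat the dox condition as low expression. Maintaining stocks in dox also limits adaptation, provided you wash thoroughly and allow several days for expression to return.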